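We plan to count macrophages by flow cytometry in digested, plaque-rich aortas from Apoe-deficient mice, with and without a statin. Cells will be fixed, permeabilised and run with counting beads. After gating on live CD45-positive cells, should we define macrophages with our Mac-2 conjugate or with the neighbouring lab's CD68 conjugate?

Best answer: One gate will decide membership for cells in many states. Any state lacking the recognised feature gets filed as something else, however bright the positives look. On HIV envelope blots, antibodies can stain a free subunit strongly yet miss its precursor, for reasons unknown, so the probable precursor band gets the wrong name.

Your misfiled items would be galectin-3-negative macrophages. In sections, Mac-2 labels a share that drops as plaques advance and rises with statin treatment. A cytometer's sensitivity differs, but I'd suspect that it too would undercount controls most and mask a reduction.

Use CD68 for the total, and keep Mac-2 in another channel as a subset marker. For each mouse, separately report double-positive events divided by all CD68-positive events. Comparing this fraction between groups will tell you whether the bias carries over to digests.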